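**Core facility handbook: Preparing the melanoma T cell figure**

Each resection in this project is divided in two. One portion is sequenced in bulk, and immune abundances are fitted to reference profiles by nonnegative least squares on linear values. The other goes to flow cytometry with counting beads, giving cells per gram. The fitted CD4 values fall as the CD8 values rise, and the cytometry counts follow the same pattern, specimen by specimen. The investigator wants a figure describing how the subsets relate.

1. Establish whether the pattern exists outside the fit. When expression estimates alone correlate at -0.3 or below, a handful of transcripts that are extreme in tumors may be steering shared signal between the two references. Here, bead-based counts show the same relationship, and no RNA outlier could have produced them.

2. Use the estimates as they stand. Stripping out top genes until the correlation weakens would risk erasing an independently confirmed relationship. Pooling the subsets would hide it too.

3. Draw CD4 against CD8 in two panels, one for each assay. Give each correlation with its confidence interval so that readers can judge its strength and precision.

4. Add a plot of fitted value against cytometry count for each subset. This displays the agreement on which the interpretation rests.

5. Take any CD4:CD8 ratio from cytometry. Expression coefficients track a given cell type across these melanomas, but they do not share a scale between cell types.

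6. Describe an inverse association in the legend. Neither assay establishes why it occurs, so leave the mechanism open.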